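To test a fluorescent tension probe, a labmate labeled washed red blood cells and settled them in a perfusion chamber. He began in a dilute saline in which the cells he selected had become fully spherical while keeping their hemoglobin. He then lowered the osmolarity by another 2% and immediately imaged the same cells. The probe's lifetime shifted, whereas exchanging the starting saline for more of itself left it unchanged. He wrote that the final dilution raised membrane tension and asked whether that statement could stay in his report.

The usual approach treats swelling as a rise in tension, and its weakness is that cells may have area to spare. Leukocyte folds can apparently flatten at almost constant tension, so enlargement, or even a rescued behavior, proves no increase. Reports on this conflict, and anyone using folded cells should compare tether forces before and after dilution.

These red cells, though, were already spheres at baseline. They have no folds or internal membrane stores, and rounding had used up the slack of the biconcave shape. Further water entry had to stretch the membrane, so his statement can stay.

He should finish the ordinary analysis. That means calculating each cell's lifetime change, subtracting the mean change after the control exchange, and reporting a confidence interval. By A/A₀ = (V/V₀)^(2/3), a volume gain of up to 2% requires up to about 1.3% more area. This is substantial for a membrane that ruptures at a few percent, so he should exclude any cell that lost hemoglobin during imaging.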